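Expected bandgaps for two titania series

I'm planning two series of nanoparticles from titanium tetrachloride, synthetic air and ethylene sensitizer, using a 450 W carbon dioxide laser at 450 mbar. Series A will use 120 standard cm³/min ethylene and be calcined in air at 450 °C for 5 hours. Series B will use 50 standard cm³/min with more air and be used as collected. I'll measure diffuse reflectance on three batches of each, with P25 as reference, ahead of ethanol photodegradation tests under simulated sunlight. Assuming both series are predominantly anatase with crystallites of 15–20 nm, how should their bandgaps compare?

Your crystallites are well above the few nanometres at which anatase shows appreciable quantum confinement, so size should not separate the series. That leaves carbon from the ethylene as the main candidate.

Carbon could enter the lattice and introduce states above the valence band. To shift the edge appreciably, however, it would need to survive in quantity, and oxidising synthesis favours carbon oxides and surface deposits over Ti–C bonds. Series A gets more ethylene but then spends five hours in air at 450 °C, which should remove most of its carbon. Series B gets less ethylene and more air to begin with. Residual doping is more likely to give a weak visible tail than a different main edge.

The measurement also matters. Kubelka–Munk and Tauc analysis work well for white powders such as P25 because they scatter strongly and barely absorb below the gap. Any soot in uncalcined B would raise that baseline and pull a simple extrapolation downwards. With your leaner feed, I would expect a modest effect, which you can handle by taking the intersection of the edge with the fitted baseline.

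I would expect both series to have essentially the same indirect bandgap, roughly 3.2 eV with an edge near 385–390 nm, and to agree within about 0.1 eV. P25 should be similar or slightly lower, roughly 3.0–3.2 eV, because of its rutile. A minor rutile fraction could lower either of your apparent values slightly too.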